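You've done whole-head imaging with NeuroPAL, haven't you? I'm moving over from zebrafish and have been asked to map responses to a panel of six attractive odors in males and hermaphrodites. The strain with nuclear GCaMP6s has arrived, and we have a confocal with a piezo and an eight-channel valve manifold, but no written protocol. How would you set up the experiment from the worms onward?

I haven't done bench work myself, but I would record GCaMP in a trap chip, then identify neurons from a multicolor stack of the same worm. Get this working in hermaphrodites first, since identification is usually the bottleneck.

Grow worms on OP50 at 20 °C. NeuroPAL males can mate poorly, so consider crossing in him-5 and using that background for both sexes. Separate L4s by sex the day before imaging. Before loading, hold worms on a food-free plate, since AWC's odor-removal response can be absent straight off food. This varies between labs, so check separate worms at 0, 15, 30, 60 and 120 minutes. Use the shortest reliable interval, matched between sexes and counting time in the chip. Males are thinner and usually need a narrower trap. Immobilize with 1 mM tetramisole and allow five minutes to settle.

Use six channels for odors, one for buffer and one for a solvent control, with separate reservoirs for any steering flows. Make odors daily in glass, in S basal without cholesterol, starting around 1:10,000 to 1:1,000,000 and matching solvent throughout. Verify switching with fluorescein. After a minute of baseline, give ten-second pulses a minute apart in randomized order, repeating the panel if bleaching allows. Diacetyl onset for AWA and isoamyl alcohol removal for AWC make good positive controls.

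With a 40x water or silicone objective, aim for 20 to 25 planes about 1.5 µm apart, at three to four volumes per second and minimal 488 nm power. Record TagRFP-T simultaneously for tracking if possible. This needs a spinning disk or similarly fast scanner, so on a slower system, cover one side of the head.

Take the identification stack at finer spacing without moving the worm. You need mTagBFP2, CyOFP1, TagRFP-T and mNeptune2.5 channels, so check your filters first, especially for CyOFP1, which is excited by blue light but emits orange. I would take it last because violet light stimulates worms.

Annotate with the NeuroPAL ID software and the appropriate atlas for each sex, checking by hand. Aim for 15 to 20 animals per sex, interleaved over at least three days, treating each worm as one replicate and correcting for multiple comparisons. Take two pilot worms all the way to named traces before collecting the rest.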